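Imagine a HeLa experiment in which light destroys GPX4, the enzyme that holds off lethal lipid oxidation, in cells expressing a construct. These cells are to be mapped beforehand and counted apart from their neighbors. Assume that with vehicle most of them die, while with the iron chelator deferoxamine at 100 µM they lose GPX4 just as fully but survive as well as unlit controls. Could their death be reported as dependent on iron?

Total death equals fT + (1 − f)N, where f is the fraction triggered, and T and N are the proportions dying among triggered cells and neighbors. A lower total therefore need not mean a lower T.

Trouble arises when deferoxamine lowers only N, as happens in this HeLa system, though not in every laboratory. An unchanged T calls for comparison with 100 µM 2,2′-bipyridyl, a chelator that lowers both there.

Here T is measured directly and falls to background despite GPX4 loss. There is no failed rescue to explain. Report the death as iron-dependent.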